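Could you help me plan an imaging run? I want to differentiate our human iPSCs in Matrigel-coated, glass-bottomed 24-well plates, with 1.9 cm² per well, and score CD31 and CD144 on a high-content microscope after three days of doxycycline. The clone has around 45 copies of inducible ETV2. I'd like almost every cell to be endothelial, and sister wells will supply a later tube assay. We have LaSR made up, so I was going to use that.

Use plain DMEM/F12 for the induction. With a clone like yours, expect over 95% double-positive cells in it, against only about 30% in LaSR. Seed about 400,000 cells per well in mTeSR with 10 µM Y-27632. A day later, when they are nearly confluent, rinse and give plain DMEM/F12 with 1 µg/mL doxycycline, renewing it daily for three days. Keep out insulin, which reduces purity, and don't substitute Advanced DMEM/F12, which contains it. The cultures will lose cells, so stain your imaging wells on day three and expand the sister wells before the tube assay.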